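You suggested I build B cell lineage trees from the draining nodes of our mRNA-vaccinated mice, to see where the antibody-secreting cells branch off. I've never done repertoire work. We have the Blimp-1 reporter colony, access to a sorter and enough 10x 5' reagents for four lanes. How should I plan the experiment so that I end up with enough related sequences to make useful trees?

Sample a few mice deeply, because clones are private to each animal and trees need many relatives. I'd use four mice, one per lane, around day 14, when germinal centers are active and mutations have accumulated.

1. Vaccinate at a consistent site and use a pilot mouse to check yields. After hindlimb intramuscular injection, take the popliteal, inguinal and iliac nodes on that side.
2. Keep cells cold and hashtag each node separately, since relatives concentrate within a node.
3. Sort live germinal center cells (CD19-positive, CD38-low, Fas-positive) and all reporter-positive B lineage cells, including B220-low, CD138-positive ones. Don't require antigen binding, because secreting cells lose surface BCR.
4. Mix in all the reporter-positive cells, up to about a third of the total, and load promptly at over 85% viability, aiming to recover 10,000 cells per lane.
5. Make BCR, expression and hashtag libraries, sequencing roughly 5,000, 20,000 and 5,000 read pairs per cell, respectively.
6. Use Cell Ranger, then Immcantation to assign clones within each mouse and Dowser to build germline-rooted trees. Start with clones containing both cell types and about ten or more distinct sequences.

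Run one lane first if you can. If trees are shallow, move to day 21; if secreting cells are scarce, sample five to seven days after a boost, accepting that many will be memory-derived. Freeze leftover germinal center cells in lysis buffer, since bulk heavy-chain sequencing can fill out trees cheaply. Branch points show shared ancestry, so they only approximate when differentiation happened.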